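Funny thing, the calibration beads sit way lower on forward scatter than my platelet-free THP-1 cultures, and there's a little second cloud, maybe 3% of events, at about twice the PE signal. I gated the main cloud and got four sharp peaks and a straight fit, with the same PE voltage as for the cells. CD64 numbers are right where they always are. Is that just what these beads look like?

Yes, that's normal. The beads are much smaller than THP-1 cells, so they sit lower on forward scatter, and a small second cloud at twice the PE signal is what bead doublets look like. Gating on the main cloud was the right thing to do.

Four sharp peaks, a straight fit and your usual CD64 numbers all say the calibration is working. You can raise the forward scatter gain to see the beads more easily, as long as the PE voltage stays the same as for the cells.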